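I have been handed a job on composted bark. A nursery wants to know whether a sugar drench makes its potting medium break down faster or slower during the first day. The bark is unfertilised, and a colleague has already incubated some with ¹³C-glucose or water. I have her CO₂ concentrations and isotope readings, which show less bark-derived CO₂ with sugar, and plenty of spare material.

Before I write "slower", I should ask where the microbes get their nitrogen. They could be burning sugar while still dismantling bark for it, and her readings would miss that. I need gross nitrogen mineralisation alongside the gas, because uptake masks production in ordinary ammonium measurements.

I will repeat her incubation with matching extraction jars at equal moisture. Into these I will mix ¹⁵NH₄Cl at 99 atom%, using only about 3 mg N/kg so as not to dampen the response. At 0, 4 and 24 hours, I will extract a set with 1 M KCl and measure ammonium-N per mass (M) and its ¹⁵N atom% excess (E). Newly released ammonium dilutes the label, so over time t:

Gross rate = [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

I will subtract the water control from each flux. If both fall, slower breakdown is credible. If nitrogen release rises, I will report decoupling and withhold that claim. The evidence for this behaviour is limited and comes from forest soil, so these jars are my check on whether bark shares it.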